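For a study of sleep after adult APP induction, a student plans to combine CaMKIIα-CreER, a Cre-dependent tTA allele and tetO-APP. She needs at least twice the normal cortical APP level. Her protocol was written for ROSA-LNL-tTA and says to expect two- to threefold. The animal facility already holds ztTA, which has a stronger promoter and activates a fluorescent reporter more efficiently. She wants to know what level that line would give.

A quick estimate of three- to fourfold would promise overexpression from mice that may make no transgenic APP at all.

**Question 1. Why does scaling up the protocol's figure fail?**

Expression depends on several consecutive steps, and losing any one stops it. With neuronal CreER and tetO-APP, ztTA can fail completely. She should assume normal APP levels for that cross and obtain ROSA-LNL-tTA.

**Question 2. How can she verify her cross before recording sleep?**

She should compare induced heterozygous triples with uninduced triples, converter-plus-responder mice, responder-only mice and nontransgenics, using about four of each. She gives a tamoxifen regimen checked for tolerability at eight weeks and harvests two weeks afterward. A 6E10 blot with a positive control detects human APP. On a Y188 blot, APP/GAPDH divided by the nontransgenic mean gives fold expression, where 1 indicates no gain.

**Question 3. Would a negative result make ztTA useless?**

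It would not. Support for this default is narrow, and constitutive Cre or another responder could change the ranking. Checking stop-cassette removal and tTA RNA would help locate her particular failure.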